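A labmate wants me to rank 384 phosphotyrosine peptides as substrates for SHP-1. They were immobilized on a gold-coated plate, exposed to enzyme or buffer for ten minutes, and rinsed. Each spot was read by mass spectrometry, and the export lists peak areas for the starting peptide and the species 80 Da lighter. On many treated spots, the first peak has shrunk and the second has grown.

These peaks arise because removing a phosphate leaves a peptide 80 Da lighter. If activity had been inferred from lost antibody staining, I would worry that bound enzyme was hiding the epitope, and I'd want masking controls before naming substrates. Here the product itself is measured, and enzyme merely sitting on a spot cannot create that peak. So I'll go ahead, estimating conversion as product / (product + starting peptide), correcting for the buffer background and sorting. That gives my labmate a ranking of these peptides under these conditions.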